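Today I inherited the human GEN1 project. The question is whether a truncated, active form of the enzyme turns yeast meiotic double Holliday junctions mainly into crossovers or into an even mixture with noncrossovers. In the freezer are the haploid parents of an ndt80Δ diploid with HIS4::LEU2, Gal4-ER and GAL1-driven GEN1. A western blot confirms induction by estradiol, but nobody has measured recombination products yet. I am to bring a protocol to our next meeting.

Above all, I must switch off break formation after the junctions have formed, and let the background settle before GEN1 appears. An ndt80Δ arrest does not end breakage, so fresh intermediates keep maturing into noncrossovers. GEN1 would probably cut these too, displacing products that an uninduced control still makes. That explanation is inferred, but the distortion can be large enough to make 1:1 resolution look like nearly pure crossing over. Removing Sgs1 throughout meiosis is no solution, since crossover-designated junctions need it to form efficiently.

First I will introduce REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1 into both parents, so that rapamycin pulls an essential break protein out of the nucleus.

When Zip1 staining shows 80–85% of cells fully synapsed, probably at seven hours, I will split the culture between 1 µg/mL rapamycin and vehicle. Breaks should approach background in an hour, which I will confirm in a pilot. Then I will sample both flasks, split each between 4 µM β-estradiol and vehicle, and collect through hour twelve.

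For junctions, I will digest psoralen-crosslinked DNA with XhoI. For crossovers (CO) and noncrossovers (NCO), I will use XhoI plus NgoMIV and record percentages of lane signal.

The rapamycin-only flask decides whether the run is usable. Its junctions and products must plateau, while NCOs keep climbing in the flask with neither drug. Failing that, I will check depletion and postpone induction. Two-dimensional gels should show mostly interhomolog double junctions that vanish as products appear.

My answer comes from the flask with both drugs: (final CO − CO at induction) / (final NCO − NCO at induction). About one means unbiased, and substantially more means CO bias. Inducing Cdc5 in a matching mus81Δ strain will show that I can detect bias.

Duplicates at this hotspot will reveal only a strong preference, and my conclusion will apply only to junctions accumulated during the arrest.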